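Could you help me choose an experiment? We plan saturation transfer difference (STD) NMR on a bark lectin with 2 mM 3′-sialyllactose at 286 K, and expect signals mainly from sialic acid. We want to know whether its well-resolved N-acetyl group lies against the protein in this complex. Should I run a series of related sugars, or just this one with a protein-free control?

A map dominated by one residue makes me ask whether anything will be inferred from the blanks. Any detector that needs more than the event itself overlooks some real events. In cochlear-implant users, for instance, the EEG response to the onset of a shallow fluctuation can be absent, for unknown reasons, although the fluctuation is encoded. STD needs nonexchangeable protons close to the protein, so an essential galactose can look dispensable.

You, however, are dispensing with nothing. Your question concerns three observable methyl protons in the intact ligand, and a hidden galactose contact wouldn't change what their signal means. Run the one sugar with its control, calculate (Ioff − Ion)/Ioff for the methyl peak, and report a strong, protein-dependent effect as close contact.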